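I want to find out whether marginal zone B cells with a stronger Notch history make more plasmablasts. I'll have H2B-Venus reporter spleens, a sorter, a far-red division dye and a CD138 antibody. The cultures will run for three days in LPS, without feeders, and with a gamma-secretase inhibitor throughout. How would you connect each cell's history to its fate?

Fresh Notch signalling in the dish would be the usual objection, but your inhibitor should block that.

I'd think instead about whether the outcome can affect your evidence of its supposed cause. When a fate, or the preparation for it, goes along with losing a marker, cells taking that fate seem never to have been marked. Working backward from day-three Venus could thus make Notch-experienced plasmablasts look inexperienced, and suggest that weak signalling produces them.

With this reporter, correcting for division isn't enough. Cells higher in CD138 are more often dim within one generation, perhaps because differentiation speeds removal of the protein. And roughly half of fresh marginal zone cells are dim while rich in Hes1, with extra Irf4 and Blimp1 that suggest a readiness to differentiate.

Work forward from the founders. Sort at the valley between the two Venus peaks, and assay Hes1 and Dtx1 in both fractions before adding inhibitor. If both are high, don't label the fractions strong and weak Notch. Record each one's background-subtracted Venus as F0, add the dye, and culture them separately. On day three, score CD138 by generation and compare Venus with F0/2^n after n divisions, stopping where the prediction reaches background. Values below that line would point to loss beyond dilution, and values above it to new synthesis.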